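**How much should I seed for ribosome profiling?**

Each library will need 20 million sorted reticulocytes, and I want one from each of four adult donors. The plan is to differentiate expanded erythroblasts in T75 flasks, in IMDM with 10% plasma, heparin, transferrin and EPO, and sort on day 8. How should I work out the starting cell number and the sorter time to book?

**Best answer**

Both estimates depend on a conversion efficiency that you are treating as fixed, although it comes partly from a background condition that you could change. Scaling up around such a figure carries any avoidable loss into every later cost.

Here that condition is IMDM. At its typical 20–30% enucleation on day 8, you would sort through about four cells for each reticulocyte, and probably expand more erythroblasts than you need.

Settle the base first, because it can limit differentiation even when plasma is present. Human plasma-like medium (HPLM) gives over 50% enucleation by that day, and more cells too. Why is unknown, and the evidence is from a single laboratory, so budget from your own pilot.

Run three donors in both bases at matched density, with 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, refreshing on days 3 and 6. Calculate yield as viable count × enucleated fraction ÷ cells seeded. Take the better base, divide 20 million by its yield, and add your sorting losses. Book the sorter from the total cell count that this implies.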